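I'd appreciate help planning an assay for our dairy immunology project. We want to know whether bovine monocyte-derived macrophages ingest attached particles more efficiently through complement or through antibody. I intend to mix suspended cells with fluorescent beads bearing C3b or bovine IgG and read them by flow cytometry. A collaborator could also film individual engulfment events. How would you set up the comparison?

Your question concerns the share of attached beads that enters, which neither engulfment speed nor percent-positive cells measures. Human neutrophils without serum show similar pipette mechanics for both coatings, yet leave proportionally more C3b beads outside in suspension. In bovine macrophages, that is a risk to check.

Match opsonin densities on Atto647-oligonucleotide beads. After incubation, chill and split each sample, adding buffer or 1 µM complementary quencher for ten minutes before fixing. Verify that quenched free beads darken. Rank the coatings within each animal by quenched divided by unquenched background-subtracted mean cell fluorescence.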